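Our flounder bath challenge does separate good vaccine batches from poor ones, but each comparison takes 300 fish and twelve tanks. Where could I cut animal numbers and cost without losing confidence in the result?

Your best saving is probably to mark the fish and mix all groups within each challenge tank. Batches then share the same exposure, so tank variation largely drops out of the comparison. For a test batch, a reference batch and controls, I'd try four tanks, each holding 15 test, 15 reference and eight control fish. That is 152 fish, with fewer controls because they mainly confirm that the challenge worked.

Check this first by resampling your old trials to see how often the smaller design gives the same verdict, especially for borderline batches. Sixty fish per group will separate about 20% from 45% mortality, but won't establish that two similar batches are equivalent. Then run a known good and a known poor batch in the mixed format, since shedding by controls can change apparent protection.

Next, test several batches together so they share controls and the reference. You can also use two stages, with preset limits for clear passes and failures and more fish only for borderline results. If mixing proves unsuitable, use these savings and cut fish per tank before cutting replicate tanks.

Longer term, an antigen content assay or antibody ELISA could replace most routine challenges. Start banking vaccine samples and sera from good and poor batches now, so you can validate it without extra trials.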